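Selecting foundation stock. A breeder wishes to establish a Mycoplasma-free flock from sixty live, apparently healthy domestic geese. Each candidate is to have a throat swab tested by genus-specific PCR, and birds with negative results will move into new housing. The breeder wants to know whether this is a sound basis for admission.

A negative throat swab is insufficient. In hunted white-fronted and taiga bean geese, throat sampling misses nearly all carriers detected at the cloaca. Live domestic geese may or may not share this pattern. Test both sites separately in the first 15–20 candidates, with PCR controls, and count birds positive at just one. Continue with the cloaca alone if it reveals carriers and the throat adds few or none; otherwise retain both. Record negatives as "not detected" rather than "free", and exclude every goose positive at either site.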